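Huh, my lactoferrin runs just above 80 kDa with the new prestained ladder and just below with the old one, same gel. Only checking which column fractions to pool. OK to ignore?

Yes, that's fine to ignore. Lactoferrin is a glycoprotein of about 80 kDa, and prestained ladders commonly disagree by this much because the attached dye changes how the marker proteins migrate. Their labelled sizes are approximate and also depend on the gel and buffer system. With both on the same gel, you are simply seeing the difference between the ladders.

For pooling, I'd go by the strength and cleanliness of the band:

1. Match the lanes to your A280 trace, if you have one. The lactoferrin band should rise and fall with the elution peak.

2. Pool the fractions with a strong main band and little else. Allow for loading when you compare them, since the peak lanes reveal faint contaminants that are invisible in dilute ones.

3. Keep any shoulder fractions with obvious extra bands separate. Leave them out if purity matters most, or include them if you need the yield and have another purification step coming.

4. Save a little of the pool to run as a reference next time. That, or 1 to 2 µg of purchased lactoferrin, is a better position marker than either ladder.

Note which ladder you used on the gel image so that the shift doesn't puzzle anyone later. If you ever need an apparent size for a report, use an unstained ladder, but there's no need to rerun this gel before you pool.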